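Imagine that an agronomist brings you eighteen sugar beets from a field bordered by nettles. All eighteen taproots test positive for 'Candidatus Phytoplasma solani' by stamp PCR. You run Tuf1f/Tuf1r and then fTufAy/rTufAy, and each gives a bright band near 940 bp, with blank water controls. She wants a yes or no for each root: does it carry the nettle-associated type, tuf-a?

Every infected root has given a strong product. That deserves notice, because beet taproots often amplify poorly with these primers, and faint or missing bands would send us to fusAF1/tufBR1 followed by fusAF2/tufBR1. We have no such lanes, so we carry on with the usual HpaII digest and compare the patterns with references on 8% polyacrylamide. We would add TaiI if we had to tell tuf-b from tuf-d, but either means no to her question. Simply report each root as tuf-a or not tuf-a.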